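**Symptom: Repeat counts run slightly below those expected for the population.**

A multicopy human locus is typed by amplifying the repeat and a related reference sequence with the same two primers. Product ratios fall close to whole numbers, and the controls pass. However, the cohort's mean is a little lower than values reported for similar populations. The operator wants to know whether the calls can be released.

Most people first rerun the plate and tighten the confidence filter. Neither action reveals a copy that never amplifies. A variant beneath a primer, especially likely in a pseudogene, can produce a convincing integer that is one too low every time.

**Check:** Measure other sites in the repeat, using multiplex ligation-dependent probe amplification or about three paralog ratio tests with separate primer sites and different references. Include samples that passed easily. Tabulate the differences with their signs. A subset sitting exactly one lower in the original assay suggests dropout. Also inspect rejected calls, since discarding high-copy samples lowers the mean further.

**Confirm:** Clone and sequence discordant samples using flanking primers. With N true copies, expect the variant in about one of N target clones. Variant clones should fail under assay conditions, while normal clones should amplify.

**Release:** Report counts as confirmed when independent markers agree. Label the rest as assay-specific, for example "4 detected, 5 not excluded". Never raise individual calls simply to match an expected distribution.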